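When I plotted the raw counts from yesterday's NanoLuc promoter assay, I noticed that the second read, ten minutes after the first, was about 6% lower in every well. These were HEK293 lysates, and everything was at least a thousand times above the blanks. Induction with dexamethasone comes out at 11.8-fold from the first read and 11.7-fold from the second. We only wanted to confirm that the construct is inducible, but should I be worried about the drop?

No, that drop is normal, and your construct is clearly inducible. NanoLuc's glow fades gradually after you add the reagent, as substrate is consumed and breaks down. Losing 6% in ten minutes corresponds to a half-life of just under two hours, which is about what is expected for the standard Nano-Glo assay.

Because every well fell by the same proportion, the decay cancels out of the ratio, which is why 11.8 and 11.7 agree so closely. It also suggests that your brightest wells aren't running short of substrate, since they would otherwise have faded faster than the rest.

Report roughly 12-fold induction from the first read, and don't count the second as a replicate. In future runs, just keep the delay between adding reagent and reading consistent, at least three minutes, particularly if you compare raw counts across plates.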